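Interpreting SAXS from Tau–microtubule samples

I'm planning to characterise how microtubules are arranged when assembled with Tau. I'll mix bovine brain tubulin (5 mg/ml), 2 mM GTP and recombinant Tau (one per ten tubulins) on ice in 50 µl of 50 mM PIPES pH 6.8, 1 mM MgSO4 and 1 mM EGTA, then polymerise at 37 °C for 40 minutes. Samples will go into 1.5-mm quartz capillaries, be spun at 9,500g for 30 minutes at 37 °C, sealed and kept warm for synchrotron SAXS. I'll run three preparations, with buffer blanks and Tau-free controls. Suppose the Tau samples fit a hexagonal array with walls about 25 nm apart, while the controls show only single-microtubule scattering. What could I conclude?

Hexagonal peaks mean that microtubules lie parallel at a regular spacing. With an outer diameter of about 25 nm, a 25-nm gap puts their centres roughly 50 nm apart, giving a first peak near q = 0.145 nm⁻¹.

Could the spin have created that packing? It does concentrate microtubules into a pellet, but the Tau-free controls receive the same spin and show no lattice, so pelleting alone is insufficient. The load is also removed before measurement, and walls a whole microtubule diameter apart are far from being jammed into contact. With electrostatic screening acting over only about a nanometre in this buffer, bare surfaces could not set such a gap, whereas Tau's projecting domains are of a suitable size. Centrifugation is therefore not a persuasive explanation for the order.

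Provided the three preparations agree, you can conclude that, under these conditions, Tau organises microtubules into widely spaced hexagonal bundles, about 50 nm centre to centre, consistent with interactions between Tau molecules projecting from neighbouring walls.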